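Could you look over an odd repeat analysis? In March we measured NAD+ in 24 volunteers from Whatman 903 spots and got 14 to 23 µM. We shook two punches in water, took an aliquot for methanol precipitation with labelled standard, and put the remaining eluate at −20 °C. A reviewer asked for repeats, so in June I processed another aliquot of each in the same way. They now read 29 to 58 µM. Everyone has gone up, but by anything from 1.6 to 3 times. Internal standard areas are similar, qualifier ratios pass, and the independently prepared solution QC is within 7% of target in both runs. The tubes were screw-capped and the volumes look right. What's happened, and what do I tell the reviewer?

Most likely NAD+ formed in the stored eluates. Water extracts of untreated paper such as 903 can gain this much even at −20 °C, probably because blood enzymes survive drying and make NAD+ from related nucleotides, possibly NADP. The route is uncertain, and NADH oxidation alone is unlikely to supply that much. Your QC supports the calibration, but neither it nor a standard added afterwards can reveal changes in the eluate.

I'd check these in order:

1. Test for a storage effect. Elute spare spots, split each eluate, and quench half immediately with methanol and labelled standard. Freeze the rest as before, and compare after an overnight freeze and at one and four weeks. A rise only in the unquenched portions implicates storage, although a short negative test won't clear three months.
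2. Check whether the punches stayed in the tubes. If so, extraction may have continued and March may be an underestimate. Re-extracting freshly eluted punches will show what the first pass misses.
3. Rule out poor mixing, since frozen solutions thaw in layers. Vortex a few fully thawed tubes and reassay them. This is the quickest check, so do it today.

For the repeats, recollect from a subset. Fresh punches from the March cards may read low, because NAD+ declines on plain paper, so use them only if that storage is validated. Add labelled standard at elution, precipitate immediately with about four volumes of cold methanol or two of acetonitrile, and store single-use supernatant aliquots at −80 °C. Include a pooled blood spot QC in each run, and check that stored extracts stay within 85 to 115% of their starting values. For future studies, prefer guanidinium-coated cards such as DMPK-B, which inactivate enzymes at collection.

Don't average the runs or apply a correction factor, as the rise varies too much between samples. Keep March as the primary data, provided recovery and card storage check out, and tell the reviewer:

"Reanalysis of aqueous eluates stored for three months at −20 °C gave values 1.6 to 3 times higher despite acceptable analytical QC, consistent with NAD+ formation during storage. Stability under these conditions had not been established, so we do not consider these valid replicates. We report the original measurements from promptly processed eluates and have noted this limitation."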